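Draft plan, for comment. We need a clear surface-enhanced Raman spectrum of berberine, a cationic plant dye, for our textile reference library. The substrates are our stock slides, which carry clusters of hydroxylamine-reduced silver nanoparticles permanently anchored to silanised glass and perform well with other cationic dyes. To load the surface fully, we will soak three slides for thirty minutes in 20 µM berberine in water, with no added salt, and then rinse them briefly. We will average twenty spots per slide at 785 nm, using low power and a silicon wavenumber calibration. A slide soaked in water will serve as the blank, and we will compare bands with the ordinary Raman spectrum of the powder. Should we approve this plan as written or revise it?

A library entry is a set of band positions and relative heights. For those to belong to berberine, the dye has to stick to the silver, sit in enhancing gaps that remain intact, and survive the laser, without something else dominating the scattering.

Sticking looks likely. From what I know of hydroxylamine-reduced silver, its surface is negatively charged, usually with adsorbed chloride, and berberine carries a permanent positive charge. These slides already work with other cationic dyes, so a brief rinse should mostly remove unbound material.

The aim of loading the surface fully deserves more thought. In a liquid colloid, that much cationic dye could neutralise the particles and change their aggregation, altering the signal independently of the amount adsorbed. Leaving out salt could equally leave too few junctions. Here, though, the clusters are already formed and permanently anchored, so the dye does not have to create the gaps and cannot make the particles settle out. Neither concern carries over.

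Could crowding give us a misleading spectrum instead? Coverage can affect molecular orientation and hence relative intensities, but 20 µM followed by a rinse is unlikely to leave crystals or a thick film. Some differences from the powder are normal in surface-enhanced spectra, and we need a recognisable fingerprint under stated conditions, with no concentration being inferred from its height.

As for the laser, berberine absorbs in the ultraviolet and blue, far from 785 nm, so fluorescence and direct photochemistry should be slight. We give up molecular resonance, but silver clusters generally enhance well in the near infrared, and low power limits heating. Bands from silane, glass or preparation residues should show up on the water-soaked slide, while the powder provides an independent check on identity. Sixty spots across three slides will smooth out unusual junctions, and silicon fixes the wavenumber axis.

None of these possibilities gives me a reason to revise the draft, and I think a clear, usable spectrum is very likely. Let's approve it as written.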